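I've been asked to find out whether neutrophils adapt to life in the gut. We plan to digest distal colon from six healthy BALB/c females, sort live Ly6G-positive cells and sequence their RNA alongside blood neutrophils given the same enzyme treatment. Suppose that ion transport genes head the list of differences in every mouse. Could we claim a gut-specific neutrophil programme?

Digestion stress is the obvious objection, but both preparations get the same enzymes. I'm more bothered that one signal decides what enters the tube. A label earns its reputation among the cells that someone has examined, and elsewhere it may admit strangers whose genes get credited to the target. When rare fluorescent cells are sorted from whole zebrafish larvae, pancreatic genes can top the ranking, possibly because digestive cells glow too, and replication doesn't remove them.

My strangers would be absorptive colonocytes. In mouse distal colon they make Ly6G RNA and protein even without inflammation, though proximal epithelium makes little or none. Healthy colon has very few neutrophils, so I could be comparing epithelium with blood and calling the difference adaptation.

The claim wouldn't stand, because Ly6G isn't neutrophil-specific here. I'll exclude EpCAM-positive cells from the sort, then check an aliquot for neutrophil elastase and ring-shaped or lobed nuclei. Before interpreting any gene list, I'll require the sorted material to express Csf3r and Cxcr2, with essentially no Epcam or Krt8.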